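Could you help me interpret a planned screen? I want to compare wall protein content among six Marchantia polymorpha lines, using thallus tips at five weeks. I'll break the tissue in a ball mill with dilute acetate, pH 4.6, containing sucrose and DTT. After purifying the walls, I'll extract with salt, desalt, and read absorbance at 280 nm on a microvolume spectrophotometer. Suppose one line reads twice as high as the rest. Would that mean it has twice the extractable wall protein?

You couldn't conclude that. Wall extracts from such tips turn dark brown to nearly black despite DTT, and a 10DG desalting column leaves the color in. Brown material can absorb at 280 nm, so your difference could be pigment.

Grinding with 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone (PVPP) together gives usable, light brown extracts. TCEP is a likely contributor, though its role is unproven.

Before the screen, split one harvest into duplicate grinds of several grams each, keeping milling time equal and PVPP at 1%. Compare 20 mM DTT, 30 mM DTT and the complete mixture, each brought to pH 4.6 after the additions. Include the complete mixture unadjusted too, and record its pH, since TCEP hydrochloride can acidify dilute acetate. Everything must be in the jars before milling starts.

Take all four through salt extraction, then compare color, yield and SDS-PAGE patterns. Process the six lines in whichever buffer gives pale extracts with enough protein and distinct bands, and compare them with a protein assay backed by a stained gel.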